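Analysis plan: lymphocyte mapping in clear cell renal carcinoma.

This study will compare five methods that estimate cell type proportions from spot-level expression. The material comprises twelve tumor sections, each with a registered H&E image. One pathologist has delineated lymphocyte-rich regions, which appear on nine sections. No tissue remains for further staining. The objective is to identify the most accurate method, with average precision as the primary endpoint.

Before any ranking, a second pathologist will blindly regrade spots where predictions and annotations disagree. Delineations can miss complete infiltrates, so treating all remaining tissue as negative would penalize methods that detect them.

On all twelve sections, candidates will be unmarked spots exceeding Q3 + 1.5 × IQR of that section's predictions for any method. Controls will comprise an equal number of random other spots, together with annotated positives where present. Spot-sized crops will be presented in random order, without group or prediction, and graded 1 (low), 2 (middle) or 3 (high). Grade 3 is prespecified as positive.

A one-sided rank-sum test will assess whether candidates exceed random controls. Higher grades resembling annotated positives will be read as omissions, although nonsignificance will not establish equivalence.

Performance will be reported under original labels, individually corrected labels, and exclusion of disputed spots. Any change in ranking will render the comparison unresolved. Predictions alone will never alter a label. The review depends on one reader and may overlook infiltrates that all five methods miss.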